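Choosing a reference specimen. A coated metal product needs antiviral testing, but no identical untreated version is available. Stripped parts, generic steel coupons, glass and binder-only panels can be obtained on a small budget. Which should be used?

Use the binder-only panels, ideally on the same metal and with the same cure. They come closest to the product's surface and wetting, so the difference shows what the active ingredient adds.

Include a few glass coupons, held equally long, as an inert check, because binders and exposed metal can be antiviral themselves. If the panels lose much more virus than glass, or your claim concerns the whole coated product, report the reduction against glass too.

Use generic steel if your method specifies it, but keep the glass. Even stainless steel may inactivate some viruses during long wet contact, making a working coating look ineffective. Skip stripped parts, since stripping changes the surface and can leave residues or expose active metal.

Agree the reference with the test laboratory beforehand and name it in the report.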